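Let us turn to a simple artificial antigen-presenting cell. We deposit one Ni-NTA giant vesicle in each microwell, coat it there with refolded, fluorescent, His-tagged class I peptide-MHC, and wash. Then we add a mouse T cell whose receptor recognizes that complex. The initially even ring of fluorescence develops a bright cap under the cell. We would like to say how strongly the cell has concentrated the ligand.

Before you measure a cap, ask whether anything besides the cell could have put it there. In a crowded suspension, there would be another candidate. Vesicles bearing this sort of class I preparation can stick to their neighbors and draw protein into the shared surface, with no receptor involved. There you would need to measure the vesicles alone and keep their mutual contacts out of your cell measurements.

But look at how we loaded the wells. Each holds one vesicle, which was already alone when it received its coat. It has never had a second coated membrane to stick to, so adhesion between vesicles cannot explain this cap.

We can go straight to the ordinary calculation. Draw one region over the cell contact and another along the free rim. Subtract background from both means, and divide the first by the second. Only one membrane carries the label, so an even coat gives you 1. The ratio you obtain is the enrichment at the cell contact, and you can report it as such.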